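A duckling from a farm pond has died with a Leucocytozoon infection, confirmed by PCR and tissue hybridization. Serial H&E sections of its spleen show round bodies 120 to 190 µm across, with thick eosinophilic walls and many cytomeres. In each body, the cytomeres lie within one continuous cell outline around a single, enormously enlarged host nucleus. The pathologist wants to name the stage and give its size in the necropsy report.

The right name follows from how a large, walled body can arise.

In one case, a parasite grows inside a single host cell and divides into cytomeres. The cell swells, its nucleus enlarges into a central body, and a capsule surrounds it. This is a megalomeront.

In the other, many ordinary meronts, each usually under 50 µm, lie packed in a blood vessel. Together they can span 200 to 300 µm. Each contributes cytomeres, and the vessel supplies a thick pink wall.

Both arrangements produce large size, a wall and cytomeres, so those features cannot separate them. Their differences can. A vessel should have actin-positive smooth muscle or pericytes, along with a cellular lining, luminal erythrocytes or branches. When no central body can be found, those features must be sought on adjacent sections before staging. A packed vessel, however, does not produce one cell organized around one giant host nucleus.

Every body in this duckling has that nucleus and that single cell outline. The usual reading therefore holds, and actin staining is unnecessary.

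1. Follow each body through the existing sections, so that it is counted once.
2. Photograph the level that shows its central body, since this is the evidence for the stage.
3. Match it to the hybridized section, which establishes the parasite's identity.
4. Measure it at its widest available profile with a calibrated scale, because an off-center cut through a round object understates its diameter. State whether the capsule is included.
5. Describe any rupture, hemorrhage or inflammation. Blood inside a torn capsule would not change the stage, because a ruptured megalomeront can admit erythrocytes.

Report Leucocytozoon megalomeronts in the spleen, with central bodies present, and give the diameters as measurements of individual megalomeronts.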